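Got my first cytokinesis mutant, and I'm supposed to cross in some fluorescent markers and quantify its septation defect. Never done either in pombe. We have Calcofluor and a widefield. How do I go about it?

Cross the markers in by tetrad dissection, but score the septation defect first in the untagged mutant beside wild type, since tags can worsen or mask cytokinesis phenotypes. GFP-Bgs1, for example, partly rescues pxl1Δ, so check that your tagged mutant still scores like the untagged one. Rlc1-mCherry for the ring and Sad1-GFP as a mitotic clock make a good starting pair.

You need opposite mating types (h+ and h-) and ideally a different selectable marker for each allele. Mix a little of each freshly grown parent in 10 µl water on SPA or ME and leave for two to three days at 25°C, as mating is poor when warm. Once you see four-spored asci, place about 20 on YES, let their walls break down for a few hours, and dissect. Grow for four to six days at 25°C, replica plate onto selective media, and confirm by PCR and fluorescence. Keep two or three isolates and their tagged wild-type siblings. Without a dissection scope, digest the mating mix overnight in 0.5% glusulase, wash, and plate about 500 spores, though tetrads reveal lethal combinations better.

For scoring, keep cells in log phase in YES overnight and harvest at OD600 0.2 to 0.5, because nearly saturated cultures stop septating. If the mutant is temperature sensitive, also shift both strains to 36°C for four hours. Gently pellet 1 ml, resuspend in about 20 µl with 10 to 50 µg/ml Calcofluor, and image within minutes using the DAPI filter and a 60x or 100x oil objective. Take brightfield and a short z-stack. Keep the stock dark, and rinse cells in PBS if the background is high.

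Count at least 200 cells per strain, blinded, from each of three independent cultures. Score them as unseptated, single normal septum, abnormal septum or multiseptate, and measure length at septation. Wild type should be about 10 to 15% septated and divide near 14 µm. Also fix some in cold 70% ethanol for DAPI with dilute Calcofluor, since mutants that never make septa show up as multinucleate cells.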